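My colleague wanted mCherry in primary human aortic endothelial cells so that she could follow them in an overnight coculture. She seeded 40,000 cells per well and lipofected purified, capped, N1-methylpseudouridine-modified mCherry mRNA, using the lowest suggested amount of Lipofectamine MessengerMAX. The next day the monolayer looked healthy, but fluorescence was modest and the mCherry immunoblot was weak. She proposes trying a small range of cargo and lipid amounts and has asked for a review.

Her plan is sound. Weak expression in primary endothelium does deserve a second thought when the cargo is a plasmid. Cytosolic DNA can activate cGAS–STING and TBK1/IKKε, and the interferon response appears to hold expression down. That is the situation in which a low DNA dose and 5 µM MRT67307 for the first day are useful.

She is delivering purified mRNA, however, so there is no plasmid for cGAS to detect. The modified nucleoside also greatly reduces recognition by RNA sensors. Nothing here calls for a kinase inhibitor, which would only add a disturbance to her coculture.

She should go ahead with ordinary optimization. Two or three mRNA amounts, each tested at the supplier's low and high lipid volumes, will be enough to start. She should use RNase-free materials, include a lipid-only well to establish background, and image at several times during the first two days, because mRNA expression rises early and then fades. She can then choose the lowest doses that keep healthy cells bright enough to track for the whole coculture.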